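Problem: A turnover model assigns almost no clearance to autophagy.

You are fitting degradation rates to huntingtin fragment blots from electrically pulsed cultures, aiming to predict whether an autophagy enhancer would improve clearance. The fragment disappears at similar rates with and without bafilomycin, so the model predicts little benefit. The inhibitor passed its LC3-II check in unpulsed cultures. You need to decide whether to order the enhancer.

Action: Test the model's assumption that bafilomycin stops autophagic degradation during pulsing. Limited evidence indicates that stimulation can nearly abolish the drug's LC3-II accumulation, which an unpulsed check would never reveal.

Treat sham and pulsed cultures continuously with drug or vehicle, and harvest at the final pulse. Using normalized LC3-II, divide the drug-induced rise under pulsing by the rise under sham. If the ratio is convincingly below one, treat the autophagy rate as unknown. Refit with a block verified during pulsing before rejecting the enhancer.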